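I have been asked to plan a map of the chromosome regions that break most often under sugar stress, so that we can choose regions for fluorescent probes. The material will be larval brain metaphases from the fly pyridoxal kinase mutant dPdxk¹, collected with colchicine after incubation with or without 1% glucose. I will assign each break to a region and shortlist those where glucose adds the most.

Every point on the map will come from a cell caught in mitosis, normally because colchicine has removed its spindle. In this mutant, glucose leaves about two fifths of mitotic cells with spindles, and some enter anaphase. I cannot assume that my two collections were arrested alike.

Before mapping, I will look for anaphases and count spindle-bearing mitotic cells in tubulin-stained parallel brains from both conditions. If spindles persist, both conditions get 1.7 mM tyrosine throughout the incubation, which should roughly halve that fraction.

Tyrosine does not detectably change breakage, but the evidence is limited, so I will score brains with and without it before committing to a shortlist. It is known to improve spindle loss, and I cannot claim that it gives a truer map. Surviving spindles alone would not make me discard counts.

Pyridoxal phosphate would also improve arrest, but it would suppress the very breaks I need to locate, so it is for rescue controls only.

I will map with the usual preparation if spindles are absent, and otherwise with tyrosine once I have confirmed similar breakage.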